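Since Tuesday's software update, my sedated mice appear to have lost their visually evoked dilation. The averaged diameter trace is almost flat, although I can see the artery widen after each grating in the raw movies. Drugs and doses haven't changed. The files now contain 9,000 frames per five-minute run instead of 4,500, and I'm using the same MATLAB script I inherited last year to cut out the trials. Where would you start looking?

Start with the frame rate in your script. You've gone from 15 to 30 frames per second, and if 15 is hard-coded, a grating at 60 seconds is looked up at frame 900, which is now only 30 seconds in. Averaging those misplaced windows would flatten a real response.

Plot one whole diameter trace with the script's trial onsets overlaid. If they all crowd into the first half, you have your answer.

- Search for 15, 4500, 0.067 and any baseline, trial or smoothing windows written in frames. Read the rate from each file's metadata and define the windows in seconds.
- If the onsets look right or the trace zigzags, step through consecutive frames. The update may be interleaving two channels or planes, each still at 15 Hz, which you'll need to separate.
- If the unaveraged trace misses dilations you can see, check whether frame averaging was switched off. Noisier images can defeat the edge detection.

For a quick cross-check on single-channel data, average each pair of frames and run the resulting 4,500 through the unchanged script. If the response is still missing, compare the trigger times with the movie for a new offset.

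Your recordings since Tuesday should be recoverable. After the fix, confirm that an older run gives its original result, and add an error for any mismatch between frame count, rate and duration.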